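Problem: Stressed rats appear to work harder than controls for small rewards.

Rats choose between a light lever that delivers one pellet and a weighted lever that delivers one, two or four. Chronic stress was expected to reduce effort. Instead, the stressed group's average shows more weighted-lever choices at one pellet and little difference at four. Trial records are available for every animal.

At one pellet, the weighted lever earns nothing extra, so look for rats that choose it on every trial. A surplus of these in one group inflates low-reward effort and can mask their groupmates' high-reward deficit, even in a mixed model.

Count them per group, compare counts with Fisher's exact test, and report the same model with and without them. Removal lowers means by construction, so if conclusions differ, describe their prevalence and the remaining rats' behavior separately. The evidence comes from humans and is mixed, so confirm the pattern in your animals.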